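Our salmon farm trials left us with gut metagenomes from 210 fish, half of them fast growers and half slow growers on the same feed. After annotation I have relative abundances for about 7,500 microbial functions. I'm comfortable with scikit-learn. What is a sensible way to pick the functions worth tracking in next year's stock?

Such tables come from assigning reads to genes, and genes travel together in microbial genomes. When one bacterium flourishes, hundreds of columns rise with it. A model can use many of them interchangeably, so its favorites change with the fish it sees.

Demanding agreement across splits addresses this, but it makes your importance metric critical, because a single miss disqualifies a function. SHAP looks like the principled option, yet it can leave few or no unanimous functions at similar accuracy. Averaged Gini is generally the steadier starting point.

1. Divide the fish into training and test sets ten different ways.
2. Train 20 random forests on each training set, giving each a fresh seed and held-out validation subset.
3. Take the mean of their `feature_importances_` vectors. These are normalized totals of sample-weighted reductions in 2p(1−p), with p the fraction of slow growers at a node.
4. Order the means from largest to smallest and join the ends with a straight line. Keep everything ranked ahead of the point lying farthest under it, however many that is.
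5. Retrain on the retained functions, for no more than five rounds. Store each round's median AUC and the functions picked ten times, eight or more times, and at least once.
6. Look first at the round with the best AUC. If only a handful remain, go back. When growth groups differ sharply, a few functions carry the prediction while other informative ones get dropped.
7. Make sure the unanimous count flattens as you add splits and test AUC stays close to that from all 7,500 functions. Distrust the list if classification is poor.

Other groups have had mixed outcomes, so test whether Gini really selects more consistently than SHAP on the same ten divisions. Take care if you add categories such as sex, since Gini favors many-valued predictors. Finally, selection makes your scores optimistic, and consistency does not establish truth, so validate in unrelated stock.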